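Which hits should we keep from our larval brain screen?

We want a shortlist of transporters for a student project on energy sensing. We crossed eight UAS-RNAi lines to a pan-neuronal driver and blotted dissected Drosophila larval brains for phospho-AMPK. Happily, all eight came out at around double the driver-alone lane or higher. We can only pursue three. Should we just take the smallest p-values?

Eight different hairpins all moved the signal the same way, which points to something they share. Each is being expressed, whereas your reference larvae express no hairpin. In adult heads, neuronal expression of a hairpin with no fly target can roughly double or triple phospho-AMPK. That rests on limited evidence and has not been established for larval brains, so measure it before ranking anything.

Cross your driver to a GFP hairpin matched for background, vector, hairpin type and landing site, and to two or three hairpins against genes unrelated to AMPK. Rear these alongside your candidates, driver-only larvae and undriven larvae. Blot them together for phospho-AMPK, total AMPK and a loading control.

The normalized GFP signal divided by the driver-only signal estimates the shared rise. Each candidate divided by GFP estimates that gene's effect, so put your tests and confidence intervals on those ratios. Shortlist only candidates clearly above the spread of control hairpins, then confirm them with mutants or tissue-specific CRISPR. Retesting with second hairpins could simply reproduce the shared rise.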